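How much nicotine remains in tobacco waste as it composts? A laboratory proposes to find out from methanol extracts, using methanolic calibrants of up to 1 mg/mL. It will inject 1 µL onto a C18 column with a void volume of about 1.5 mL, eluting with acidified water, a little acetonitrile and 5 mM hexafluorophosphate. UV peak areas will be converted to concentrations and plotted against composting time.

The natural first move is to inject each calibrant once and use concentration = (area − intercept) / slope, ignoring a solvent plug of only 1/1500 of the void volume.

That equation requires a repeatable peak. But the peak depends on the eluent's salt, the sample's solvent and the amount injected, and this combination fails: the top calibrant gives distorted peaks that change with each run. Any resulting integration error enters the slope and passes into the calculated concentrations.

Changing any one of those three inputs is enough. Use 20 mM hexafluorophosphate, dissolve in mobile phase, or inject 0.5 µL. The extracts are already in methanol, and halving the load would cost signal in depleted compost, so salt is the convenient choice.

Put 20 mM ammonium hexafluorophosphate in the aqueous component, with 0.1% formic acid throughout and 5% acetonitrile, at 25 °C. Because one trace cannot demonstrate repeatability, overlay replicates of the top calibrant in methanol, then in mobile phase. When both give good, steady shapes and areas, fit the line at 20 mM.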